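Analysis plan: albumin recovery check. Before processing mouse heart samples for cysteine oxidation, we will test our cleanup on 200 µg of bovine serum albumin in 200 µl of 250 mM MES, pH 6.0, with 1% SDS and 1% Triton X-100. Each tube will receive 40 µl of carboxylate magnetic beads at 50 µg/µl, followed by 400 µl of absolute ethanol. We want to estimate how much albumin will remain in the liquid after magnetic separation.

Our working prediction is that less than 10% will remain unbound, so the buffer will stay at pH 6.0. This procedure, SP3, probably works by aggregating denatured protein onto beads as ethanol weakens detergent binding. A prediction based on native albumin's ethanol tolerance, or on repulsion between negative beads and SDS-coated protein, could overstate the loss severalfold.

We will mix sample and beads for five minutes, shake with ethanol for five, and collect the supernatant after two minutes on the magnet. We will then calculate:

Unbound fraction = supernatant concentration × supernatant volume ÷ input mass.

With about 640 µl of liquid, a 10% loss corresponds to roughly 31 µg/ml. Standards will cover this low range and contain matching buffer, detergents and ethanol.

A loss well above 10–20% will prompt checks of assay background, ethanol fraction and bead amount before any change in pH. Peptide yield will be reported separately because it includes later losses. Since evidence across sample types is limited, we will repeat the check with sheared heart lysate.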